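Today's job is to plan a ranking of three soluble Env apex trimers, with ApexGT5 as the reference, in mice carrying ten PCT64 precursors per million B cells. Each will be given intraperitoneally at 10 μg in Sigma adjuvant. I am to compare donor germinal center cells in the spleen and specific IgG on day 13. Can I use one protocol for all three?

A shared protocol would worry me if it meant injecting into muscle, where ApexGT5 in Sigma adjuvant barely primes precursors this rare and so looks inactive. These injections are all intraperitoneal, with a splenic readout, and the reference works that way. The muscle problem cannot affect this ranking.

Varying delivery would only confound it with the trimer. I will hold the dose, adjuvant, route, tissue and harvest day constant, include adjuvant-only mice, and rank the three by their responses under those conditions, as planned.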